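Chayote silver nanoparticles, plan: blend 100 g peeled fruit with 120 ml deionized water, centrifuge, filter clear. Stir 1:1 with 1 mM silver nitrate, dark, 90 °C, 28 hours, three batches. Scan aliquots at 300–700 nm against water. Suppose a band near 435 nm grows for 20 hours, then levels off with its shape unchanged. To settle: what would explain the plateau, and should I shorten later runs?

A growing band near 435 nm is characteristic of the surface plasmon resonance of silver nanoparticles. If shortening the run proved a mistake despite three agreeing batches, the cause would have to be something they all share.

The water blank leaves the reagents' own absorbance in the spectrum. However, silver nitrate has no band near 435 nm, and clarified, peeled chayote is pale. Prolonged heating may brown the extract, but browning gives a tail that declines from the ultraviolet into the visible. It could raise the baseline, but is unlikely to create a distinct peak that grows and then stabilises.

A false plateau could also come from the spectrophotometer, since 0.5 mM silver could give an absorbance of several units if fully converted. Saturation would flatten the peak while its shoulders kept rising, however, which conflicts with the unchanged shape. Diluting any aliquot that reads above roughly 1.5 settles this. Substantial aggregation is similarly unlikely, because it would usually broaden, redden or weaken the band.

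The likeliest explanation is that particle formation has essentially finished, because the available silver ions or usable reducing compounds have been depleted, leaving a stable colloid. The spectrum alone does not identify which ran out or prove complete silver conversion. Later runs under the same conditions can reasonably stop at about 20–22 hours, once two successive scans agree, since continuing to 28 hours adds little.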